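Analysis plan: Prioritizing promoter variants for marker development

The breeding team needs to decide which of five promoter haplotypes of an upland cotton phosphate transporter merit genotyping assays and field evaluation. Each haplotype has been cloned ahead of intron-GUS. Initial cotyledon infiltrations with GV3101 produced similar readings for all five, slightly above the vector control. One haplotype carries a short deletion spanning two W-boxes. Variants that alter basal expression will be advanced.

No haplotype will be dropped on the existing readings, since real differences are hard to resolve so near background. Selection will use new measurements with all constructs in LBA4404. For planning, we assume a gain of about tenfold relative to GV3101 and fourfold relative to EHA105. The basis for this assumption is narrow, and we will verify it using the reference haplotype.

The outcome will be 4-MU formed per minute per milligram of protein, less the same-strain promoterless value. Each haplotype will be represented by a minimum of three independent seedlings.

Stronger delivery could also send the wrong variant to the field. LBA4404 and Silwet L-77 each elevate wound-responsive transcription, so the haplotype lacking W-boxes might appear weaker only because it responds less to infection. We will omit Silwet unless signal remains inadequate, and track GhWRKY40, normalized to GhUBQ7, against untreated seedlings. That haplotype and the reference will then be compared again in EHA105 with 0.01% Tween 20. It will advance if the difference persists. If both fall below detection, its status will be recorded as unresolved.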